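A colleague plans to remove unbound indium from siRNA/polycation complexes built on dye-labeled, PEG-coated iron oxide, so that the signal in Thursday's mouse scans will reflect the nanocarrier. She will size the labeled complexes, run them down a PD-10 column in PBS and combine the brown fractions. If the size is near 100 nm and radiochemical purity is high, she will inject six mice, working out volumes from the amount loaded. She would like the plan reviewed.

The column deals with free indium, but the plan needs two more steps before injection.

First, she should put the combined fractions through a sterile 0.22 µm membrane, such as PVDF. Labeled with nonradioactive indium, the chemical stand-in for the imaging isotope, these complexes leave a PD-10 in PBS accompanied by micron-scale aggregates. Neither of her checks would notice: the sizing comes too early, and purity only tells her that the metal is bound. She would risk trapping aggregates in the lung capillaries. Filtering leaves one population near 80 nm and costs about a fifth of what enters the filter. It corrects size, although its effect on lung uptake is not established.

Second, she should measure what remains, since the whole procedure can leave it around twentyfold weaker than the stock. She can read the filtrate's fluorescence against a dilution series of the same particles, then calculate volume = dose per kilogram × body mass ÷ filtrate concentration.

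I would approve the session with these additions, once she confirms that the volume is permitted and holds enough activity to scan.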